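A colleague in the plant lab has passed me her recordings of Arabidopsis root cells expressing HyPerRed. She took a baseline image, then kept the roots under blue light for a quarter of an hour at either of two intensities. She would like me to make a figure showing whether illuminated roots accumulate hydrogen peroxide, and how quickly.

These recordings arise from two competing processes: peroxide brightens the probe, by about twofold at most, and blue light progressively bleaches it. If bleaching dominates, I will see a short shoulder, perhaps two minutes, and then a downward slope that is steeper under stronger light. Peroxide could be climbing throughout. That picture rests on sparse yeast evidence, so I need to see what roots actually do.

I cannot separate the processes by fitting these curves, since both shape them. My first request must be for roots expressing peroxide-insensitive C199S, filmed on the same schedule and settings at both intensities. I also want an added-peroxide check in near darkness, where only the working probe should respond.

Then I can scale every cell's median fluorescence to its own baseline and divide each scaled sensor value by the scaled C199S average for that moment and intensity. Provided the probes bleach equally, a ratio climbing past 1 marks peroxide accumulation. Her figure will show this relative measure with its uncertainty, next to both uncorrected curves.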